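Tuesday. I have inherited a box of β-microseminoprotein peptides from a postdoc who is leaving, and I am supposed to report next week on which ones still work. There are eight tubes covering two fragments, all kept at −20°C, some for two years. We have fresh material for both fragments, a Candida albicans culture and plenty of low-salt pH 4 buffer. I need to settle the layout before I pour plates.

If I only compare peptide with buffer, I could throw away good stocks. These peptides can go quiet in storage, probably by binding trace calcium, and acidic buffer won't reliably undo that. I'll therefore run each at 25 µM with and without 25 µM EDTA, premixed. EDTA can inhibit yeast too, so I need it alone as the premix's control. Killing is 100 × (1 − treated/control colonies), judged against the matching fresh fragment. Recovery may be incomplete, but anything that passes with EDTA stays in the box, labeled accordingly.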